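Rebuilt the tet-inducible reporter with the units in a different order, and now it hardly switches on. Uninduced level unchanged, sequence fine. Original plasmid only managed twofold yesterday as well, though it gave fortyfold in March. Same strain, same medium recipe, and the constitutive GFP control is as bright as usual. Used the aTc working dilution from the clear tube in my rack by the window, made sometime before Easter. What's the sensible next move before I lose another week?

Make fresh aTc and retest before touching the construct. It is light sensitive, and a dilution left in a clear tube by a window has very probably degraded. Your original plasmid falling from fortyfold to twofold, with normal constitutive GFP, points to the inducer, so the rebuild hasn't had a fair test yet.

Use powder or a trusted dark, frozen stock. Make it up at about 1 mg/ml in ethanol, and keep small aliquots in foil or amber tubes at -20 °C. Dilute on the day.

Start overnights of both plasmids, dilute 1:100 tomorrow and induce at an OD of about 0.1 to 0.2 with 0, 10, 30, 100 and 200 ng/ml. Include the old tube at your usual dose, keep the cultures covered, and read fluorescence per OD after four to six hours.

If both respond to fresh aTc, bin the old tube and carry on. If only the original recovers, the new order does matter, probably through readthrough raising TetR or altered sequence just upstream of a promoter. In that case restore the old order, or add a strong terminator between the units and keep each promoter's original upstream junction, since an untested spacer can itself shift expression. If neither recovers, borrow aTc that is working for someone else and retransform the original plasmid into cells from the frozen strain stock.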